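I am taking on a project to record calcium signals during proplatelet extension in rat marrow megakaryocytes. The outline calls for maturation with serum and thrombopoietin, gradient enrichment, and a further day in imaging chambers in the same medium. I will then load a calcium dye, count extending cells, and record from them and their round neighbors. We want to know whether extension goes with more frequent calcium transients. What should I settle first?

I can only record from as many extending cells as the chambers provide, so that last day's medium matters. In at least some mouse marrow and fetal liver cultures, taking mature megakaryocytes out of serum increases how many make proplatelets over the next 24 hours. Reusing the growth medium might therefore cost me recordings. But mine are rat cells, and even the mouse outcome depends on the lab, so I need my own comparison.

I'll leave maturation alone. After the gradient, half the cells will go into our normal medium and half into a serum-free version, with identical seeding density and thrombopoietin. A day later, I'll tally extending cells and all living megakaryocytes, and I'll do this on three independent isolations. Survival matters twice here, since losing round cells inflates the extending fraction and dying cells give misleading calcium signals.

If omitting serum raises both the tally and the fraction while the cells stay healthy, I'll prepare all recording chambers that way. Anything less, and I'll stay with the outline.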